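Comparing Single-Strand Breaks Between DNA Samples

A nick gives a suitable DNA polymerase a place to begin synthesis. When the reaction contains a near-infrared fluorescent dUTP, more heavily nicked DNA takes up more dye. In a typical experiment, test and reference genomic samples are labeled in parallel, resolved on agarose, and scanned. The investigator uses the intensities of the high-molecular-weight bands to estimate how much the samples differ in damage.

Before loading, pass each stopped reaction, including controls, through a P30 gel-filtration spin column. DNA emerges while small molecules remain behind.

Direct loading seems safe because unincorporated nucleotide outruns the DNA. However, fluorescent contaminants of the nucleotide stock can migrate within the genomic band, exaggerating incorporation and compressing ratios. Expect this with CF680R-dUTP and with some batches of Atto680-dUTP.

The evidence is limited to these dyes on agarose. Check any batch or system by running full-dye controls lacking DNA or polymerase, with and without the column, and inspecting the genomic position.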